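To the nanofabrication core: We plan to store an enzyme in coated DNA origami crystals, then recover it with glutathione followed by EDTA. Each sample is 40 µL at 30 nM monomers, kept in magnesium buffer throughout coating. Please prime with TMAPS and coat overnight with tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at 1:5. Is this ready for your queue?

Reply: Collapse during coating is the usual fear, but your magnesium buffer covers that. Our concern is that two precursors will be building one solid at once. The quicker one can probably finish a continuous network before much of the slower one joins, whatever their proportions.

Here the quicker one is TEOS, whose network glutathione cannot cut. Your enzyme could stay locked in.

Even a fivefold excess of BTDS can give a coating that won't dissolve, so we suggest omitting TEOS and dosing BTDS generously to offset its slow growth. We would shake each sample with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C, add 1.9 µL of undiluted BTDS, warm stepwise to room temperature over eight hours, and shake overnight.

Labs report mixed results with blends, so please test both coatings on empty crystals first. A usable one survives magnesium-free EDTA buffer unless first given three hours in fresh 10 mM glutathione.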